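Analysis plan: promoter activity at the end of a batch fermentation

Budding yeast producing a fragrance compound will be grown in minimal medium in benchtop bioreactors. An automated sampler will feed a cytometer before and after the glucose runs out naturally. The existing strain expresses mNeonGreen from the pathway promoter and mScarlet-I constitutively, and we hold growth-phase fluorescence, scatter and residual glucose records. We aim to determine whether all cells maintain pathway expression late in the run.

Primary measure. We will use promoter-driven mScarlet-I divided by forward scatter. The existing color ratio is unsuitable because glucose exhaustion can strongly acidify part of a culture, sometimes most of it. Despite similar commonly cited pKa values, mNeonGreen fades in those cells while mScarlet-I largely persists. They would be scored as poor expressers even with unchanged promoter activity. Reversing the colors would reverse the error, and a single correction factor cannot repair only the affected cells.

Strains. The pathway promoter will drive mScarlet-I, with the constitutive red cassette removed. We will revalidate this reporter using a known stimulus. The strain will also carry pHluorin2 and no mNeonGreen, whose spectrum would overlap it.

Calculation. Doublets and budding cells will be excluded. Each cell's expression value will be red pulse height / forward-scatter height (FSC-H). Its pH signal will be violet-excited / blue-excited green emission, which falls with acidification.

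Controls. Constitutive strains for each of mNeonGreen and mScarlet-I will undergo matching fermentations. We will accept the primary measure only if control red correlates with FSC-H and red/FSC-H remains unimodal. A split in constitutive green will disqualify a similar split in the original strain as evidence of regulation.

Comparison. Time zero will be glucose exhaustion in each vessel. At around four and eight hours, we will fit a two-component Gaussian mixture to the pH signal, check that the components are distinct, and compare red/FSC-H between them. Only differences that remain in this measure will be considered for a metabolic explanation.

Limits. Size captures only part of the variation in general expression, and the pH groups also differ in growth. Acid quenching is inferred from control behavior and published pKa values, so our own controls must show how much it matters here. Two-color normalization remains acceptable for growth-phase samples in which pH is uniform and near neutral.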